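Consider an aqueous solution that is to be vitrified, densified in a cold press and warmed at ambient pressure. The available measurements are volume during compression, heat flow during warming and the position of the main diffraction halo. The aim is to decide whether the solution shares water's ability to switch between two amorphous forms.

The customary argument cites a compression step, an exotherm and a shifted halo, yet hyperquenched 5.8 mol % LiCl supplies all three while apparently only relaxing. Because that mimicry is established only there and laboratories' findings differ, check each system. Compare first heating scans of identically pressure-annealed solution and water, and record diffraction during warming. A large rescan transition at 140 K is insufficient evidence. Report probable relaxation when the solution lacks water's separate glass transition near 120 K and its halo drifts. Accept polyamorphism when its dense and expanded states have distinct glass transitions.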